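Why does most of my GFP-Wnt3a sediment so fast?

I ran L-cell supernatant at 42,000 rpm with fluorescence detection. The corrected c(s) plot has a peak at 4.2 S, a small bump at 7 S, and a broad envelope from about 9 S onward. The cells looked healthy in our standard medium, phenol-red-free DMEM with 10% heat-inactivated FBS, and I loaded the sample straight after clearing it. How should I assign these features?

Start with how your FBS was treated. Inactivation at 56 °C reduces its capacity to form the Wnt3a–afamin complex, apparently by damaging afamin. That complex is your 7 S bump, so a profile dominated by faster material is what you should expect. Simply having serum present does not ensure a working carrier.

Your envelope contains a probable trimer near 9.6 S and bigger assemblies. Don't calculate masses for the bigger ones, because their positions move on dilution. The 4.2 S peak should be albumin-associated background, which medium from nonexpressing cells will confirm.

To test this, obtain unheated FBS and divide it into three portions. Leave one alone, heat the other two, and add purified afamin to one heated portion. Grow cells in each, repeat your run, and compare fractional areas, since heights understate broad features. The 7 S share should fall with heating and recover with afamin.

Even unheated FBS will leave around half the fluorescence in the envelope. That material appears to signal, and co-culture with cells secreting the Frizzled8 cysteine-rich domain should shift some of it to about 6.0 S.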